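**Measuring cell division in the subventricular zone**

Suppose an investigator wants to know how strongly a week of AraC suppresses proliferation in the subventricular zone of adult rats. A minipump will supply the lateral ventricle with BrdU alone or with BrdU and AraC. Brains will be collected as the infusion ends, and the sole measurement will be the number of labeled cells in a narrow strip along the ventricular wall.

The suitability of an infusion route depends on where the cells will be counted. Delivery into the ventricle can mislead in lateral parts of the rat brain, because BrdU marks few or no cells there and AraC leaves the medial amygdala about as it was. In this experiment, every counted cell lies beside the ventricle, where both drugs work. Poor labeling or suppression elsewhere cannot alter the answer.

The standard procedure therefore applies. Allocate animals at random, and use the same BrdU concentration, flow rate and duration in both groups. Confirm cannula placement in the sections. Define the width of the strip beforehand, sample matching levels on the same side relative to the cannula, and count without knowing the treatment. Obtain one value per rat, then express suppression as 1 − (mean AraC count ÷ mean control count).

The investigator should deliver both compounds from the one pump and report the result as suppression of proliferation in the subventricular zone.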